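Methods that recover some sequences better than others distort a mixture in the same way on every run.

In probe-based single-cell RNA assays, one probe may supply nearly all of a gene's counts, possibly because its companions bind or join poorly. Genes with fewer working probes read low, however many cells are profiled.

Likewise, an early microRNA counting panel can overlook miR-124 in induced neurons that are full of it. The reason is unknown, but the omission exaggerates every remaining share and puts the wrong microRNA first.

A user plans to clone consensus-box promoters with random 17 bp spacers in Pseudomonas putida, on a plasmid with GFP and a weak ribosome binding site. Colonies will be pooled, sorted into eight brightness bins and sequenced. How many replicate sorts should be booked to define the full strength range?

Colony growth, like probe recognition, decides what gets counted, although the mechanisms differ. If it excludes very strong promoters, replicate sorts will agree on a range that stops too low.

In E. coli, near-optimal libraries can lose most variants before colonies appear, despite weakened translation, and survivors carry excess motifs that curb transcription. We can only suspect this in P. putida, so check before booking. Prepare low-activity (15 bp spacer) and promoterless libraries in parallel, replicating assemblies with matched DNA and cells. Compare yields and several dozen sequences each. If they agree, book three independent sorts. Otherwise, treat the sorted maximum as a lower bound, whatever the replication.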